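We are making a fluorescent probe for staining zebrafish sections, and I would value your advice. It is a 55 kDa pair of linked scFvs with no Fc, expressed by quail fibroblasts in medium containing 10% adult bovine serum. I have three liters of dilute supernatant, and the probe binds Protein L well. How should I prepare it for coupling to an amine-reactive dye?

Most people would capture on Protein L, collect the monomer by size exclusion and label it. However, despite published binding tables, bovine IgG, albumin–product complexes and kappa chains can survive capture, and your dye will label any that remain. Your medium has roughly a tenth of plasma's IgG, and experience comes mainly from plasma, so measure your own carryover.

Load the supernatant directly, wash, elute with acid, neutralize and exchange into PBS at pH 7.2. If an ELISA finds bovine IgG, add a Protein G column and retain the flow-through, where an Fc-free probe should be. Confirm its recovery, and calculate removal as 1 − (IgG mass after / IgG mass before).

Then fractionate on Superdex 200. The kappa species, at about 50 kDa, can share the monomer peak, so examine about 500 ng per fraction on silver-stained nonreducing 8% gels. Reduction should send light-chain dimers to 25 kDa and leave the probe at 55. Identify albumin and probe by blotting, reject the dimer shoulder, and label the cleanest monomer.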